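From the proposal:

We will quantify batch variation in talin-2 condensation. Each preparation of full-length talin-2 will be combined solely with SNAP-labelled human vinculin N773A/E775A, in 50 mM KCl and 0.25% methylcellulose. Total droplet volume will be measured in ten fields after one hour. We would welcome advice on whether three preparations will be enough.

Review: The design depends on disabling one interaction, with no readout of whether another takes over. Such redundancy makes real contributors look negligible. Bacteria without a transferrin receptor, for instance, can still grow on transferrin, probably by importing released iron another way.

Here, a second head–tail contact keeps vinculin closed despite the mutations. Every batch will score essentially zero, and good talin could be discarded as inactive.

Both contacts must be disrupted. Please add K944Q, R945Q and K1061Q to N773A/E775A in full-length vinculin, and do not substitute the talin-binding D1 domain, which also fails. Find a working concentration between 1 and 6 µM, pilot three talin preparations there, and set the final number from their spread.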